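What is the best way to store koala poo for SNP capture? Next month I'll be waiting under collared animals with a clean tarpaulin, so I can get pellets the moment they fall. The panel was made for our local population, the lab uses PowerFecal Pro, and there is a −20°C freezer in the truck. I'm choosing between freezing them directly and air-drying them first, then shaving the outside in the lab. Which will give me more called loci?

Neither is a good choice. Shaving a frozen pellet leaves some two thirds of loci uncalled, and drying is little better. Rinse the fresh pellet in lysis buffer and keep the rinse, and you'll miss only about a sixth, nearly as good as tissue.

Take 5 mL tubes preloaded with 800 µL of your kit's CD1. Drop in an intact pellet within two hours of its falling, invert ten times, then fish it out. Put the tube in the truck freezer immediately. Don't just toss the pellet in buffer and freeze it, as that costs about half the loci.

Extract within a month. Feed the liquid into the kit's first step, give it an hour at 65°C and seven minutes on the vortexer at maximum, and finish the protocol. Elute in 100 µL, then concentrate to 50 µL.

Score success by uncalled loci, since total DNA includes gut microbes and eucalyptus. Check accuracy against a second pellet or tissue. Your tarpaulin keeps the pellets off the soil, so go with the rinse.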